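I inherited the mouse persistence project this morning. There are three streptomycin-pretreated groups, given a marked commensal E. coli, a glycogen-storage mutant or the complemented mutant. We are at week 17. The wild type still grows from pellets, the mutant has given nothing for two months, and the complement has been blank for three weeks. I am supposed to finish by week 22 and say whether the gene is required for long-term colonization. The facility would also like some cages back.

I can't release the negative cages, because pellets only tell me about shedding. Even after two or three blank months, gut contents could hold ten to a hundred times my fecal limit, and the complement might match the wild type there. The evidence comes from just one background, so I need to look in ours.

At week 22, I'll collect final pellets, then necropsy every mouse and keep proximal small intestine, ileum, cecum and colon contents apart, with clean tools. I'll weigh, homogenize, dilute and plate them on our fecal selection agar. CFU/g is colonies × dilution factor × suspension volume ÷ (plated volume × mass), and one colony gives each limit.

I'll tabulate loads and fractions positive by segment, comparing loads with Kruskal–Wallis and Dunn's tests. Rescue needs separate verdicts for shedding, load and location, and nonsignificance won't prove equivalence.

Where gut and pellet disagree, I'll verify the colonies. Is our resistance on a plasmid? If so, I need a chromosomal marker to check for loss. Completely blank mice get recorded as undetected at those sites and limits.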